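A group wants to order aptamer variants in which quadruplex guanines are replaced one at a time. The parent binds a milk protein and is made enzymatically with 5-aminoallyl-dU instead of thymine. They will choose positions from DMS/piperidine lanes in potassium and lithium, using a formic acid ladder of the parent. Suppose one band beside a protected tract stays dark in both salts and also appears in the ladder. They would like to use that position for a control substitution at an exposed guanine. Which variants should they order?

Mark all aminoallyl-dU positions on the parent sequence before choosing any residue to change.

Question 1. Does the dark band identify an exposed guanine?

Not by itself. Enzymatically made aptamer DNA is cleaved at aminoallyl-dU in both the formic acid and DMS reactions once piperidine treatment is complete. A modified residue therefore gives the same two-lane signature as guanine. If the sequence places aminoallyl-dU there, the intended control would change a different kind of base.

Question 2. Could the other variants be affected?

Yes. Each modified band counted as a purine displaces all subsequent assignments. Protection could be placed on the wrong residues, and the group would then test the wrong substitutions.

Question 3. How should the order be drawn up?

Work along the known sequence, matching ladder bands to A, G and aminoallyl-dU, and DMS bands to G and aminoallyl-dU. A band at every modified site is not guaranteed, so do not force the tally. Set the modified positions aside. Order test variants at guanines protected in potassium, and choose the control from true guanines that remain reactive.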